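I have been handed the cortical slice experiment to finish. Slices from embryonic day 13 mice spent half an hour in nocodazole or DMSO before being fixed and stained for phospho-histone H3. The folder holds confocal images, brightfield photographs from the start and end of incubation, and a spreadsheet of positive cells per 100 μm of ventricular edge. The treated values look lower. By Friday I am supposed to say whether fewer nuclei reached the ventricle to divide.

I should measure how much the ventricular edge lengthened and multiply the treated densities by that factor before saying anything about migration. Progenitors without microtubules become shorter and wider, so the wall thins and its apical surface spreads. A 1.2–1.3-fold stretch would remove about a fifth of the density with every mitotic cell still there.

The photographs give me what I need. I'll trace the curved edge between the same landmarks at both times, then divide the nocodazole end/start ratio by the DMSO ratio to get s. Each treated slice becomes s × 100 × count / traced length in μm. Friday's table will show raw density, s and corrected density, with the error in s carried through.

Labs disagree about this spreading, so I'll check that our walls really thinned. I also want endfoot areas, because equal spreading across the section plane would call for s².

If a deficit survives, impaired migration is plausible. Nocodazole can also hold cells in mitosis, though, so I'd need live tracking to count failed arrivals.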